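# Choosing microbiome baselines for tape-stripped skin

On healthy upper buttock skin, about 15 tape strips can leave no bacterial DNA detectable by swab and 16S qPCR. Anyone using the fresh wound as the deep baseline for a recolonization study therefore risks having no usable reference. That threshold rests on thin data, and results differ between labs, so check it in your own system.

The signal disappears because stripping removes the outer layers, which supply most of the bacterial DNA that a swab recovers. Deeper layers may hold few bacteria because the stratum corneum blocks colonization, or bacteria may remain where swabs miss them, such as in follicles.

Either way, a composition baseline needs DNA above background, so choose baseline depth and wound depth separately. That principle applies anywhere, but the counts below shouldn't be assumed to transfer to another body site or stripping technique.

## Procedure

1. Check the counts in three to five volunteers. Swab separate patches after 0, 5, 10, 15 and 30 strips, and run 16S qPCR alongside swab, tape and extraction blanks. If 10 is reliably above blanks and 15 is not, keep the counts below. Otherwise, first try the deepest reliable level as your baseline and adjust wound depth accordingly.
2. Mark three 2 cm² baseline patches on one upper buttock. Leave one intact, strip one 5 times and strip one 10 times. Ten strips is a workable deep baseline, though not a proven optimum.
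3. Rub each patch firmly back and forth about 50 times with a buffer-soaked swab. Sample it only once, since swabbing can alter it for later samples. Expect low DNA yields that may need pre-amplification.
4. On the opposite buttock, make one 2 cm² wound per follow-up visit with 15 strips. This takes fewer than the 30 to 70 usually needed to make skin glisten, but leaves some stratum corneum. Recolonization appears similar, although equivalence isn't established.
5. Swab a previously unsampled wound at each visit, for example on days 1, 3, 7 and 14.
6. Compare each follow-up with that person's own surface and deep baselines, because people differ more than depths do.

## Deciding what to sample

A surface baseline is enough if your question concerns only the surface community or its return. Swab the fresh wound to measure remaining bacterial load, or as an additional baseline if your check finds reliable signal there. Strip until the skin glistens if you need exposed living epidermis.

If you need a deep community as a reference, keep the surface baseline, use separate patches and take the deep baseline at the deepest level that reliably exceeds your blanks.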